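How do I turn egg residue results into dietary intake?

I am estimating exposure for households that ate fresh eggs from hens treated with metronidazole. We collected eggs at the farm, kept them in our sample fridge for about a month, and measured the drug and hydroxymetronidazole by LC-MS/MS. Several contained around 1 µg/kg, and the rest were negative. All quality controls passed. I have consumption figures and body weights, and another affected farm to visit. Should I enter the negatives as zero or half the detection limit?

Normally you would substitute for the negatives and multiply the mean concentration by consumption, but either substitution is likely to understate exposure here. The families ate fresh eggs, while you measured month-old ones. After that long at 4 °C, expect somewhat under half the metronidazole and only about a quarter of the metabolite to remain. Weak positives can vanish altogether. Fresh quality controls and deuterated standards added at extraction will not show it.

Report your existing results with their storage time and temperature, and describe any intake based on the detected amounts as a lower bound. The negatives do not demonstrate clean eggs. For the next farm, proceed as follows.

1. Above all, deal with the eggs the day you get them. Homogenise, measure one portion, and put single-use aliquots at −20 °C. Finish within a month unless you have verified longer frozen storage.

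2. If chilling is your only option, predict the remainder as starting concentration × 0.40 for metronidazole and × 0.25 for hydroxymetronidazole after one month. Raising those fractions to the number of months gives only a guess for other delays, since first-order loss is an assumption.

3. If either prediction lies near or under its quantification limit, switch to a more sensitive preparation, such as solid-phase extraction with concentration.

4. Spread matrix-matched calibrators from beneath the lowest prediction to above the fresh level, staying within the validated range.

5. Early on, remeasure replicate aliquots of a positive egg against fresh standards. Divide by the first result to find how much your storage retains.

6. Using fresh or promptly frozen samples, calculate daily intake per kilogram of body weight as concentration (µg/kg) × egg eaten (kg/day) ÷ body weight (kg).

Please do not divide your old results by the fractions in step 2. The evidence behind them is slim, losses may vary with concentration and between intact and blended eggs, and no factor can recover a missing peak.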